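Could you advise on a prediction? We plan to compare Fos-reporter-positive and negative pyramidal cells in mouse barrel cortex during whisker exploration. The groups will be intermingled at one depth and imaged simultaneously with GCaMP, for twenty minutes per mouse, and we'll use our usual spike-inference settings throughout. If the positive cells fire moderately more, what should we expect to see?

Most people would worry about differences in depth or laser power, but imaging intermingled cells together takes care of those.

My concern is that you are comparing kinds of cell through a proxy. Whatever else strengthens a proxy gets credited to the quantity it stands for. The underside of a wheat leaf can look wetter by infrared reflectance than the top of the same leaf, probably because tissue structure or composition also affects the light.

Your proxy depends on the fluorescence each spike produces. In CA1 slices, Fos-induced cells give smaller transients per spike than their neighbours, despite similar kinetics and intrinsic electrophysiology. If cortex is similar, your difference could shrink, vanish or reverse. The mechanism is unknown, so that is only a suspicion.

Before reading equal inferred rates as equal firing, test it. In cortical slices with your reporter and indicator, patch neighbouring cells of each class and image known numbers of spikes, including bursts. Compare peak and integrated ΔF/F at each count. Then run your pipeline on those traces at in vivo noise levels, and see whether it recovers the same fraction of spikes from both classes.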